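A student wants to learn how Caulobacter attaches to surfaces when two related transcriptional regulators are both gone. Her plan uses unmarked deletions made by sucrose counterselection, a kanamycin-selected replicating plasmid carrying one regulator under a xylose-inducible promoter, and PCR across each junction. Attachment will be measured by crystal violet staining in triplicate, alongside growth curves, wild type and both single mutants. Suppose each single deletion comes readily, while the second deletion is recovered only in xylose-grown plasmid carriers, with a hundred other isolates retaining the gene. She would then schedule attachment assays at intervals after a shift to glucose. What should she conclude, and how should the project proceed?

Recovering the second deletion only with induced complementation strongly suggests that the regulators share a function needed for growth. A faulty deletion construct or badly skewed recombination is unlikely, because the same deletion arises readily on its own. Chance is an equally poor explanation for a hundred isolates retaining the gene.

Those isolates, however, show only that double mutants were not recovered through sucrose counterselection. Regulators of attachment may well affect the envelope, and cells lacking both could be viable yet sensitive to sucrose, or slow enough to be missed when colonies are picked. The plasmid would rescue recovery in either case. True synthetic lethality remains the likelier reading, but nothing yet shows that the finished strain needs the plasmid in ordinary medium.

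That distinction determines whether the glucose shift is worth doing. Leaky expression from a multicopy plasmid could preserve attachment, as could holdfasts made before the shift. Conversely, if depletion stops growth, crystal violet staining could fall simply because fewer healthy swarmer cells are produced. Growth curves would flag that problem without separating it from a specific adhesion defect. A viable double deletion would avoid most of this ambiguity, and the strain already in hand offers a route to one without sucrose.

She should therefore record the pair as possibly synthetically lethal and try to cure the plasmid before scheduling the time course. This means passaging without kanamycin, plating without sucrose, allowing extra days for small colonies and patching for kanamycin sensitivity, with a plasmid-bearing single mutant showing the normal loss rate. If PCR-confirmed, plasmid-free doubles arise readily, several independent isolates can go into the original assay. If only the control loses the plasmid, essentiality in that medium is well supported, and depletion should proceed, with attachment interpreted only at intervals before growth falters.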